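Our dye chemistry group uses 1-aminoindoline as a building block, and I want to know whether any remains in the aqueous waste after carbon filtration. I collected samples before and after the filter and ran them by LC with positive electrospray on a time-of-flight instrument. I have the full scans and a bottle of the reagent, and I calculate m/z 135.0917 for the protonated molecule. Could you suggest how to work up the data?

Extract 133.0760 as well as 135.0917, each in its own window of about ±0.003 Da. N-aminoindolines oxidise easily and can register mainly as [M+H−2H]⁺, so searching 135 alone could make the filter seem more effective than it is.

For the methylated relative, indapamide impurity C, the preferred starting ion is 147.0917, with 149.1073 in a minor role. That is a slender basis for predicting your compound, so treat your two candidates equally. Record a full scan of fresh reagent at low collision energy, then pick the ion that reliably stands furthest above the noise in spiked waste. The other need not be visible at the lowest levels.

Count a peak only at the reagent's retention time. Your waste may contain 1-aminoindole, which also gives exactly 133.0760 when protonated, so run it alongside if obtainable.

Check that the response and ion ratio stay consistent with dilution, in both waste streams and over the run. If neither ion appears, inspect 131.0604 for further oxidation products before crediting the filter with removal.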